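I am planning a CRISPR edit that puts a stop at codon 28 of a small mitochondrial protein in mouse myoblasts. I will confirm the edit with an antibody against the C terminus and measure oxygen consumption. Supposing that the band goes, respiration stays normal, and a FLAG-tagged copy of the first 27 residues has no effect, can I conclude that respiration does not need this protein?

Those results would not show that your edit is null. A codon 21 stop in Puumala virus NSs removes the tagged protein from blots, and its first 20 residues are inactive when tagged, yet the stop allele inhibits an interferon reporter no less than wild type. That is plasmid expression of a different protein, so an edited mouse locus could go either way.

Make a second line with a stop at codon 2, or with the first and nearby in-frame start codons removed. Use your antibody to look for shorter proteins from later starts. Keep the codon 28 line free of peptide fusions and downstream deletions. Measure both together with wild-type cells and cells given the empty editing vector, and repeat with independent clones.

If the codon 28 line sustains respiration better than the line making nothing, you have an active truncation. An inactive FLAG fragment cannot cancel that finding, and it needs an otherwise identical untagged control anyway.

Order reagents for both edits now, and base your claim about necessity on the line that makes no product.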